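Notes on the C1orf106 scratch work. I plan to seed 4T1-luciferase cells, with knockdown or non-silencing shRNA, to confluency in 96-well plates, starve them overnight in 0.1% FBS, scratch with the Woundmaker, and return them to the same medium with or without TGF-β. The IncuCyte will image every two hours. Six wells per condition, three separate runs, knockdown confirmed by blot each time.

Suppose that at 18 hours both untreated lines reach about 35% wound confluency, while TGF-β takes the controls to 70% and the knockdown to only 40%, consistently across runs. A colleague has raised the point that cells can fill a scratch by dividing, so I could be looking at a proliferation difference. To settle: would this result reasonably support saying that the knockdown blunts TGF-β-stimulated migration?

Let's follow a cell at the wound edge. It has grown into a crowded sheet and spent the night in 0.1% serum, so its cycling has slowed, although a 4T1 cell may not stop altogether. The Woundmaker removes its neighbours, we wash away the debris, and it goes back into the same lean medium. Within an hour or so it is pushing into the gap. If TGF-β is present, Smad signalling starts in that same hour, and over the following hours the cell loosens its junctions, remodels its actin and becomes more motile. At 18 hours we are still watching that response, with room left in the wound.

Could it be dividing instead? We need to explain 35 extra points of closure in the controls against five in the knockdown. For division to do that, TGF-β would have to drive a large burst of proliferation in starved cells within roughly one cell cycle. But TGF-β generally restrains epithelial division, and 4T1 cells largely escape that restraint while keeping their motility response. Our cell has little serum and no strong new reason to divide. The matching untreated wounds also argue against a basal growth defect, so proliferation is unlikely to account for much of this gap.

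We might also ask whether the knockdown cell, after about a day and a half of starvation, is dying when given TGF-β. To hide that much closure, the loss would have to be substantial, and we would see rounding, detachment and a thinning sheet in the images we already collect. Nothing described suggests that.

So yes, this result would reasonably support saying that the knockdown blunts TGF-β-stimulated migration in these cells. We should report it as a reduced response to TGF-β, about five points against 35, with basal closure unchanged. A mitomycin C arm isn't needed to make that claim.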